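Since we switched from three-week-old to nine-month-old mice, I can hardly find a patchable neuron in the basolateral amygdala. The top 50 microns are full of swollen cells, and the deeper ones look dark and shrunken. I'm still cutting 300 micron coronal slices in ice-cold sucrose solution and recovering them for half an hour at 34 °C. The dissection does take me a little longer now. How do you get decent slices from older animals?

I'd switch to NMDG protective recovery and add transcardial perfusion. Older tissue tolerates hypoxia and sodium loading poorly, and the slower dissection adds to both.

- Use the standard NMDG solution, containing (in mM) 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 CaCl2 and 10 MgSO4. Make it fresh, titrate to pH 7.3 to 7.4 with HCl before adding divalents, and check for 300 to 310 mOsm.
- Under deep anesthesia, perfuse about 25 mL, cold and carbogenated. Aim to remove the brain within a minute, then cut in the same solution.
- Recover in NMDG at 32 to 34 °C for 10 to 12 minutes. Time this carefully, since overdoing it compromises the cells.
- Hold for at least an hour at room temperature in the same recipe, with NaCl replacing NMDG and 2 mM each of calcium and magnesium.

Look for smooth, softly outlined cells 50 to 100 microns down. If only the surface remains bad, use a new blade, check its vertical vibration and slow to about 0.05 mm/s. Dark cells throughout point to dissection time, oxygenation or osmolarity. If healthy cells seal poorly, try gradually reintroducing sodium during recovery, following the age-specific schedule in Ting and colleagues' 2018 JoVE protocol.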